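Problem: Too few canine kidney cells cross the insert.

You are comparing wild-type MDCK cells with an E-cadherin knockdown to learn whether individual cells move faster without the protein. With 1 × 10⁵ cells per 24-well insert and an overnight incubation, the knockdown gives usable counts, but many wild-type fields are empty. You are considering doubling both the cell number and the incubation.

Solution: Reduce both. Cells 15 µm across already cover about half the membrane at your density. Wild-type cells probably stick together more strongly, so crowding can retain them on top and exaggerate or even invert a motility difference.

Load about 2 × 10⁴ cells per insert, keeping companion inserts at 2 × 10⁵. Recover usable numbers by counting whole membranes and adding replicates.

Fix both lines at trial times of 4, 8 and 16 hours, omitting any that reach the doubling time. View the top of each membrane before wiping it. Use the first time that yields countable migration while both sparse populations are still mainly single cells.

At that time, work out knockdown ÷ wild type for each density. Agreement argues against a crowding effect. If the ratios disagree, report each and rely on the sparse one for individual movement. Crowding does not distort every line and has no established threshold, so this comparison is your check. If your interest turns to movement of epithelial sheets, sparse seeding will not measure it.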